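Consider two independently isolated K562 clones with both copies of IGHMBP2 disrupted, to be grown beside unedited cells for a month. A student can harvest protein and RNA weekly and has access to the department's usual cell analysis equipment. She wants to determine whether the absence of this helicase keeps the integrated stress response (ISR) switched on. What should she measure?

Start from the order of events. Phosphorylation of eIF2α helps ribosomes bypass ATF4's inhibitory upstream open reading frame (uORF), and the resulting ATF4 induces target genes. Blots sample the first event and qPCR the last. In these knockouts neither detectably increases, while readouts of the middle event rise modestly. She should therefore measure translation.

Fluorescence from CMV-driven mApple placed behind both ATF4 uORFs reflects that translation, multiplied by construct dosage and general expression capacity. EGFP under its own CMV promoter on the same lentivirus approximates the latter factors, so she divides by it. Transduction below 50% and identical sorting keep lines comparable. Overnight thapsigargin at 250 nM verifies that large responses register.

Cells and days both vary, so she records at least 4,500 cells per sample on each of four days and calculates:

R = sample median mApple/EGFP ÷ same-day parental DMSO median mApple/EGFP.

Constitutive GFP falls in these knockouts, which could raise R by itself. She must inspect both colors and, if only EGFP moves, confirm that a uORF-mutant reporter abolishes the gap.

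Parental cells respond slightly to the ISR inhibitor ISRIB, so their response must be subtracted. Every line receives DMSO or 500 nM ISRIB for 24 hours, giving:

D = log(R knockout/R parental) in DMSO − log(R knockout/R parental) in ISRIB.

This is the genotype-by-treatment interaction, and a significantly positive D means the gap narrowed. Comparing TagBFP-fused IGHMBP2 with TagBFP alone then tests whether gene loss is responsible.

Is this certain to work? No. ISRIB moves knockouts toward parental levels, but a greater effect in knockouts is not established, so she must test D herself. Even success cannot separate the likely cause, faint chronic phosphorylation, from altered reinitiation combined with basal signaling.

If an inducible reporter gives ratios matching within daily variation, she should report no detectable activation. If R is elevated and both interventions significantly narrow the gap, she should report consistency with a mild ISR. Otherwise, she should present R without assigning a pathway.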